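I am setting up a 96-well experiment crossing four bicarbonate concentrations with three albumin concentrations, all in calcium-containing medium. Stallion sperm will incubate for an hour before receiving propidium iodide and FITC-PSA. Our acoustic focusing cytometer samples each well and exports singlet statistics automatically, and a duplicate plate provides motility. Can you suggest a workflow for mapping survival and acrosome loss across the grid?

Change the preparation before running the plate. These media make swimming sperm agglutinate, and acoustic focusing will not separate them. Singlet statistics could therefore understate survival by 20–30 points in your healthiest wells and overstate total acrosome loss.

Transfer samples to tubes, and incubate in the dark at room temperature.

1. Label one million sperm in 1 mL of Dulbecco's PBS with 1 µL of fixable red viability dye for 30 minutes.
2. Add 145 µL of 16% paraformaldehyde. This preserves the viability record through the harsh dispersal that follows.
3. Wash in calcium- and magnesium-free PBS containing 2 mg/mL BSA.
4. Disperse in 200 µL of 1% Triton X-100 for 10 minutes, then wash again.
5. Resuspend in 133 µL of Accumax, stain with FITC-PSA at about 37.5 µg/mL for 10 minutes, and add 200 µL of Accumax before loading.

Count dye-dim sperm as survivors and PSA-dim sperm as reacted. Survival should roughly match or exceed total motility on the duplicate plate. Wherever it falls well short, inspect that sample for aggregates before mapping it.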